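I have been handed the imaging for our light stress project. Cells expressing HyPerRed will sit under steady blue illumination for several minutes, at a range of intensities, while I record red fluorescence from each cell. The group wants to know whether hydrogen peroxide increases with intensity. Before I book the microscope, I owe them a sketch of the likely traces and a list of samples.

My first instinct is to draw rising lines, but what else does the lamp do? It bleaches the sensor, red emission notwithstanding. Oxidation buys me twofold at best, and bleaching continues throughout. So I will sketch a plateau of about two minutes and then a downward slope, steeper for stronger light, even with peroxide building up. That shape rests on limited yeast evidence, and my dimmest setting might rise, so I need to measure it here.

Could I fit the decay and remove it? No, because the fit would swallow real signal too. I need a probe that fades the same way but ignores peroxide. That puts C199S cells on my list at every intensity, on the same acquisition schedule.

I will scale each cell to its own pre-light value, then divide each sensor value by the C199S average for that moment and intensity. A ratio above one means the sensor lost less than the control, and that is my relative peroxide signal. For statistics, I will compare the two probes' per-cell values before this last division.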